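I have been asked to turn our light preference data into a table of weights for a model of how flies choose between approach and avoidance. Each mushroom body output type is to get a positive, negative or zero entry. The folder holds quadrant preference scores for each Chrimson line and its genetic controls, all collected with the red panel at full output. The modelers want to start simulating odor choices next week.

Every score comes from one intensity, and it is the top one. That matters because I am being asked for signs. Activation that attracts flies at one brightness can repel them at another, and an effect in weak light can be gone in strong light. Even a tightly estimated zero might delete a real pathway from the model.

So I need new measurements before I fix any weights. I will request 1, 5, 20 and 100 percent for each line, with identical pulse timing and irradiance measured at the arena floor. Controls must run at all four levels, since their own liking for light can flip.

I will calculate line mean minus control mean at each level, with confidence intervals and a multiplicity correction, then test the genotype-by-dose interaction. I also need walking speeds, because a fly stalled in a lit quadrant looks attracted. Effective doses get repeated in fresh flies.

I cannot tell from the sparse evidence how many lines will change. Any that do will get dose-specific entries. Meanwhile, I will label the table provisional and mark its zeros as unresolved.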